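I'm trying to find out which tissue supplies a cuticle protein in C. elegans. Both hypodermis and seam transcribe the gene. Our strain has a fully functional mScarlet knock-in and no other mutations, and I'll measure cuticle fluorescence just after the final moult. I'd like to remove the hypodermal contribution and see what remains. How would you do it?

Tags often disturb cuticle proteins, but yours is fully functional, so I'd leave that aside. Subtracting one source requires that its neighbour keep working. Where an inhibitor is able to move, people tend to assume that both will be hit, although mobility alone says little about the dose next door.

Applied here, that assumption would write off the seam as silenced, and you could dismiss its real contribution as leftover protein from incomplete RNAi.

Use an intron-spaced hairpin under dpy-7syn1 in your existing strain. Such a hairpin can silence GFP strongly in the hypodermis without noticeably reducing it in the seam, for reasons not yet understood. Unmodified dpy-7 would muddy the answer through its weak expression in dividing seam cells.

Not every lab finds hairpins confined, so verify yours with a GFP version and reporters for both tissues at late L4, keeping the exposures used for non-carriers. Even if the seam stays bright, treat the shares as approximate, since slight knockdown could go unseen.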